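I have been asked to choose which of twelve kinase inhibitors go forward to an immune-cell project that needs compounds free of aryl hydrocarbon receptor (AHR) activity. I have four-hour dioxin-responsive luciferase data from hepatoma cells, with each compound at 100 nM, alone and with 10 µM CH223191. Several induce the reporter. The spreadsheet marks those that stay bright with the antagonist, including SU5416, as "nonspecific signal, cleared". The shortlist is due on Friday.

I can't accept "cleared" for SU5416. It binds AHR and needs both AHR and its partner ARNT to signal, yet it largely escapes CH223191 in this kind of assay. A combination well close to agonist alone is just what I should expect. This rule would send a potent agonist into the project meant to exclude them.

The hundredfold excess must have looked convincing. But the antagonist works better against some ligands than others, and with SU5416 binding at low nanomolar concentrations, 100 nM may be saturating. The other bright compounds could be escaping too.

I also know that the evidence for resistance is slim and other labs' findings are mixed. I need to check it in our cells, for each inducer.

First I'll get time courses and dose responses. An overnight reading alone would be risky, because the SU5416 response can disappear by 24 hours.

Next I'll titrate antagonist against a fixed dose of each compound, with 1 nM TCDD alongside. If TCDD stays bright too, I have an assay problem.

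Then I'll titrate each compound, down below its EC50, with and without 10 µM antagonist. Blockade only at the bottom would suggest that 100 nM outcompetes it. Little movement anywhere, with TCDD inhibited, would suggest selectivity.

I'll replace the labels with retained fractions: (combination − antagonist alone) / (agonist alone − vehicle). Small differences need about 16 × (SD / difference)² independent replicates per group for 80% power at 5% significance. I won't have those by Friday, so I'll show confidence intervals.

The deciding test for resistant compounds is AHR-deficient cells against wild-type or restored cells, backed by ARNT-deficient cells or competitive binding. Induction that disappears without the receptor disqualifies a compound.

For Friday, SU5416 comes off the list, and the other resistant inducers are marked unresolved.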